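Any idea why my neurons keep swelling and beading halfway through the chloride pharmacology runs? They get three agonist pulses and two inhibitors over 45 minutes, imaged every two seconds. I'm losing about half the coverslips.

My best bet is phototoxicity, since you're taking 1,350 frames per run, with cumulative agonist injury next and inhibitor or solvent toxicity third.

When a coverslip beads, move to a field that hasn't been illuminated. If those cells look healthy, it's the light. Image every 15 to 30 seconds between pulses, keep two-second sampling for the responses, shutter between frames, and use 2 by 2 binning so you can cut the intensity.

If damage is everywhere, run sister coverslips with minimal light and either agonist alone, inhibitors alone or saline alone. For agonist damage, shorten pulses to 10 to 20 seconds and wash for five minutes. Adding 50 µM APV and 10 µM CNQX helps, unless you're studying glutamate responses. For inhibitor damage, test each separately and keep total DMSO at or below 0.1%. Suspect any KCC2 blocker first, since it hampers recovery from each chloride load. If saline alone does it, check temperature and evaporation, and match osmolarity to the culture medium.

Meanwhile, split the protocol into 20-minute runs with one inhibitor each. Exclude data from the onset of swelling, because volume changes distort chloride readings.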